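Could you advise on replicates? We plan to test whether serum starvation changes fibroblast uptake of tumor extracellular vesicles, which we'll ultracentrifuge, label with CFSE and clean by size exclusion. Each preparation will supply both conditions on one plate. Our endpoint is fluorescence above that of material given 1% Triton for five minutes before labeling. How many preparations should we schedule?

Batch variation would be most people's worry, but your pairing handles that.

What affects the number more is that your endpoint presumes a harsh step leaves nothing to measure. Detectable material often gets through such steps. Alkaline extracts can yield good sequencing libraries, for unexplained reasons, although alkali separates the paired strands required.

If stainable particles get through your Triton, you'll subtract most of your signal, and extra replicates will only measure a near-zero difference more precisely.

That brief treatment can leave fluorescence near untreated levels even with low dye-only and medium-only controls. Nobody knows whether surviving vesicles or aggregates dominate. Schedule a pilot comparing treated and untreated eluates by counts, fluorescence and electron microscopy, then on cells. Keep your endpoint only if the labeled particles disappear. Otherwise, measure cell-associated label above dye-only wells. Calculate replicates from the variation in that chosen endpoint across independent preparations.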